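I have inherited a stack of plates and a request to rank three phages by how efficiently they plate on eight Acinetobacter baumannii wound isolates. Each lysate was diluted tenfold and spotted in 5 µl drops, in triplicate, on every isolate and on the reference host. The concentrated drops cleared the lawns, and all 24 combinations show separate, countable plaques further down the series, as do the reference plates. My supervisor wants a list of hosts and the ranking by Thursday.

Most people would begin by counting plaques and dividing each titre by the titre on the reference host. Is there any reason for me to do more?

Lawns can understate host range in this species when a pair shows nothing, or shows clearing that never resolves into plaques. For such a pair I would passage a small phage dose in broth and titre it on a strain where it does plaque before calling the isolate resistant. But all 24 of my combinations give discrete plaques. Each plaque grew from one infectious particle through repeated rounds of infection, so replication is already demonstrated and passaging would change no call.

I will therefore count as usual. The titre in PFU/ml is the plaque count divided by the product of 0.005 ml and the dilution, such as 10^-6. Efficiency of plating is the titre on the isolate divided by that of the same lysate on the reference host. I will list all eight isolates as hosts of each phage and rank the ratios, showing the spread among triplicates.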